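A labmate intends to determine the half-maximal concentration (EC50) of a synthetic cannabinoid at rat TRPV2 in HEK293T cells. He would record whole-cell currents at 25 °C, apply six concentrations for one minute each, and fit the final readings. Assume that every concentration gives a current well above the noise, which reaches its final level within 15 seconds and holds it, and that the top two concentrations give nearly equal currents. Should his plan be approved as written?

Yes. Short applications mislead when the current is too small to measure or is still growing when it is read. That happens with the cannabinoid C16 at rat TRPV2 in HEK293T cells. Its currents are small until the cells have been heated, and even then they rise for minutes at 25 °C. A C16 curve therefore calls for one priming ramp to about 60 °C, followed by recording at 42 °C.

Here, every concentration gives a measurable current that settles within 15 seconds. A reading at one minute is already a steady-state reading, so there is nothing for heating to correct. He can follow the ordinary procedure.

1. Establish whole-cell recording at 25 °C. Calcium-free solutions containing the chelator EGTA, at 5 mM in the bath and 10 mM in the pipette, are suitable.
2. From a holding potential of 0 mV, run a ramp from −100 to +100 mV at 0.4 V/s once a second.
3. Measure the current before adding agonist, and include the usual vehicle and untransfected controls.
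4. Apply the six concentrations for one minute each, averaging the last few sweeps of each application.
5. Subtract the baseline, keeping the values at −100 and +100 mV separate.
6. Fit each set to the Hill equation, I = Imax/[1 + (EC50/c)ⁿ], in which c is concentration, Imax is the maximal response and n describes the steepness.

The nearly equal responses at the two highest concentrations show that the series reaches the top of the curve, which anchors the fitted maximum. He should collect the data at room temperature as proposed and report each EC50 with its voltage and temperature.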